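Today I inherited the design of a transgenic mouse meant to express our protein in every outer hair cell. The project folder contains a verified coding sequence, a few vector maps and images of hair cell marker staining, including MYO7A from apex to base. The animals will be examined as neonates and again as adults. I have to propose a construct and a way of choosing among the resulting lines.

Most people would reach for the standard Myo7a promoter and keep the brightest founder. If I did that, I would probably get brilliant inner hair cells, faint apical outer hair cells and blank basal ones. The fragment represents only the canonical transcript, while the staining in the folder combines isoforms. Basal outer hair cells appear to start transcription elsewhere in the gene, though that has not been shown directly.

Since the gradient belongs to the endogenous isoform and persists as the cochlea matures, I cannot count on insulators or older animals to remove it. I need another driver.

I will propose CAG followed by a loxP-flanked stop cassette, our coding sequence and polyA, with Atoh1-Cre to remove the stop early. A prestin driver could start too late for the neonates.

That combination still needs checking in our hands. At both ages I will image all three turns under the same conditions, tally positive inner and outer hair cells separately, and normalize transgene intensity to MYO6. I will keep a line only if its outer hair cells express all the way to the base.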